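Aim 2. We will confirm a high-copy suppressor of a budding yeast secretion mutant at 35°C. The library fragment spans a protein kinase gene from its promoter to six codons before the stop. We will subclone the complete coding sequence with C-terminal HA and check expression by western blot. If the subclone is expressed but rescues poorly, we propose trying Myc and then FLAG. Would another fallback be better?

Review. Every construct in this aim changes the same end of the protein, so none provides an unmodified reference. Residues placed there can disrupt contacts or form new ones without reducing expression. Electrophysiologists know that a light-driven pump can lose its current when either a fluorescent protein or a small tag is joined to its tail.

HA might similarly silence a real suppressor. But the library plasmid also adds a tail, by translation into the vector, and such an ending can create suppression. Cycling through epitopes until one works could simply recreate that effect, which you would then report as the action of extra normal kinase.

Please replace the tag series. Sequence both junctions and work out the translated product. Clone the full-length gene without a tag, retaining its promoter and 3′ UTR, in the same vector, and compare it on one plate with the library plasmid, HA version and empty vector. If it rescues as well as the library plasmid, dosage suppression is supported and HA was probably interfering. If it fails, rebuild the exact junction variant with that same promoter and 3′ UTR, and report the particular allele that suppresses.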